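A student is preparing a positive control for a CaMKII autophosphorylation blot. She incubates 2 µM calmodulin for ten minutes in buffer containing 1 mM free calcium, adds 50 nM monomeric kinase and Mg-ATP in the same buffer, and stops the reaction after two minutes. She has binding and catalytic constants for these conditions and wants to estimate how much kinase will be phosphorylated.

Calcium here is saturating and stays that way. The calmodulin offers only 8 µM of sites, so filling them removes less than 1% of the free calcium, and loading finishes before the kinase arrives.

Equilibrium estimates become unsafe when calcium is limiting, below roughly 50 µM, and the reaction lasts a few seconds or less. Calmodulin's two lobes are then seldom full together, and assuming equilibrium can predict about a hundred times more phosphorylation than following each lobe kinetically. Neither condition holds for this control, so the usual calculation is appropriate.

Find the fully loaded fraction from the Adair-Klotz equation, where c is free calcium and K1 to K4 are the stepwise association constants:

f = K1K2K3K4c⁴ / (1 + K1c + K1K2c² + K1K2K3c³ + K1K2K3K4c⁴).

At 1 mM, f is close to one. The student can take fully loaded calmodulin as about 2 µM, let it bind kinase, and allow bound subunits to pair and phosphorylate at about 1 per second within a pair. Integrating to 120 seconds gives her estimate.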